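A root bacterium that has dropped its resistance plasmid forms no colony on an antibiotic plate. Some wild rhizobia shed such markers as they grow without the drug, so when you count them at the end of a competition, a strong strain can look feeble.

Now take dividing T cells carrying an HIV reporter. Each integrated copy is inherited, yet copies per cell dwindle, probably because cells expressing viral genes are outgrown. Count late, and you underestimate how much integration took place.

In both cases, generations pass between making a mark and counting it, and the marked share of the population shrinks meanwhile.

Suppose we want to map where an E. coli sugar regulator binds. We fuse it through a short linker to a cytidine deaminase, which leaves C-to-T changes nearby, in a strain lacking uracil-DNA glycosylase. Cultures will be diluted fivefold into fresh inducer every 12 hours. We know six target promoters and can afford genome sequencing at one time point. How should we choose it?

Our edits correspond to the plasmid or the viral copy, and our passages supply the generations. An edit cannot be shed like a plasmid, so the T cells are the closer match. Mutations in promoters and genes can slow growth, and even a harmless one becomes rarer if its carrier has costly ones elsewhere. A late sample could make bound promoters look untouched.

With such a fusion in Pseudomonas, editing can peak at about 24 hours and then fall across targets despite continued induction, probably because edited cells are outgrown. For E. coli, that is grounds for suspicion, and the timing has to be measured. So induce a pilot at an OD600 of about 1.0 and freeze pellets at 12, 24, 36 and 48 hours. Sanger sequence your known promoters, both strong and weak, scoring the most edited base in each. Spend your genome sequencing on the time when editing is highest.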